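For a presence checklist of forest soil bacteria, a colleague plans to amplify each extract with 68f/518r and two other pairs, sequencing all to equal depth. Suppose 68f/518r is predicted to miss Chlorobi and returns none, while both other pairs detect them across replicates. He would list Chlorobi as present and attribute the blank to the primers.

Compare the pairs on the same extracts: two find Chlorobi, and the one predicted to miss them finds none. That supports a real loss, which coverage prediction is quite able to flag. Trouble comes when a poorly covered group does appear in the reads and someone assumes its share must be too low, although it can exceed the qPCR share. Here 68f/518r yields no Chlorobi reads to be in excess, and a checklist needs no proportions. Approve his reading, and list Chlorobi as present but missed by that pair.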